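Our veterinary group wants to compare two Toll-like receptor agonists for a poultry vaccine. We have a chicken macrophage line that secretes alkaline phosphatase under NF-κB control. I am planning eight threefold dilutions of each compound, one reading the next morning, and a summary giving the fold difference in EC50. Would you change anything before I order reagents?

I would add an early reading. Phosphatase piles up throughout the incubation, and with signals of that kind the fold difference between agonists can change greatly within a day. Be prepared for that in your chicken cells, and check it directly.

Read at about 8 and 24 hours in three independent experiments. Add four or five more threefold dilutions, enough to accommodate a 100-fold movement in EC50, and make sure every curve flattens at both ends. Calculate R = EC50_B / EC50_A at each time. Then take log R(late) minus log R(early) within each experiment and put a confidence interval on the mean.

If the interval excludes zero, list the two ratios by hour and add a later sample to look for leveling off. Next, ask whether one compound starts more slowly. You could try tracking NF-κB p65 phosphorylation over 0.5–6 hours at each compound's 24-hour EC80.

If the interval is too wide to judge, repeat the experiment. If it sits tightly around zero, skip the onset work and report one ratio for the 8-to-24-hour window.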